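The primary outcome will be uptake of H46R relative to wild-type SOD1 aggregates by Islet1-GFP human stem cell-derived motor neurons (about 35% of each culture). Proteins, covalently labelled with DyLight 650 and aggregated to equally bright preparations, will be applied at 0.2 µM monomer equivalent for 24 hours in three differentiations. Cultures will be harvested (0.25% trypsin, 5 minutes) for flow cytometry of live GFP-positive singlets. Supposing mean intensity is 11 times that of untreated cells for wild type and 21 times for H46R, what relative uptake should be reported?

Each cell's signal is the sum of its own background fluorescence and the labelled protein it carries. Untreated cells define the background as 1, so the protein contributes 11 − 1 = 10 units for wild type and 21 − 1 = 20 units for H46R. Dividing the raw values would give 1.9, a slight underestimate.

Flow cytometry does not itself distinguish protein inside a cell from protein stuck to its surface, so a stickier mutant could in principle appear to be taken up better. For that to explain the difference, surface H46R equal to the entire wild-type signal would have to survive harvesting. Five minutes in 0.25% trypsin digests exposed protein and the surface proteins that hold it, and is a usual way of stripping bound aggregates. Both preparations receive that treatment after a full 24 hours in which to be internalised. Any surface residue is unlikely to account for a doubling, and the trypsin-resistant signal can reasonably be read as uptake.

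No brightness or dose correction is needed, because the preparations are equally bright and applied at the same monomer-equivalent concentration. The 35% motor neuron fraction does not enter the calculation either, since intensity is measured per cell within the GFP-positive gate. Restricting analysis to live singlets excludes leaky dead cells and clumps.

For each differentiation, the mean of its own untreated GFP-positive cells will be subtracted from both treated means, and the H46R value will be divided by the wild-type value. The three ratios will be shown individually and summarised as a geometric mean with a confidence interval, with the differentiation as the replicate.

On the supposed figures, motor neuron uptake of H46R aggregates at 24 hours should be reported as (21 − 1)/(11 − 1), or 2.0 times that of wild type.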